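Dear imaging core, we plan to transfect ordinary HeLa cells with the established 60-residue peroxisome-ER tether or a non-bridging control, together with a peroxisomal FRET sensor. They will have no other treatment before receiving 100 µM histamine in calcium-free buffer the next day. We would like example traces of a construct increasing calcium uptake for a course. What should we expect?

Dear colleagues, you are adding a connection that cells already possess, and a built-in supply can obscure an added one. With these tethers, native ACBD5 probably hides differences between linkers, which is why comparisons of spacing need depletion, along with matched targeting and peroxisome position.

To spoil your demonstration, however, native contacts would have to leave no room for an increase. Otherwise untreated HeLa cells stimulated with histamine are the very conditions in which this tether raises uptake.

Expect a larger average rise than in the control, although the evidence is too limited to promise a size. The resting ratio may be lower, so the peak itself need not be higher. Go ahead in your ordinary cells, image 24 hours after transfection, and display baseline, peak and rise.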